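An electrophysiologist would naturally assume that any dopamine receptor current left after disabling release from dopamine neurons measures their surviving output. But the electrode also excites norepinephrine axons, whose transmitter activates the same receptors.

Similarly, a lamin mutant that assembles poorly into the meshwork lining the nucleus can still sit at the nuclear rim, because a lipid anchor holds it there. In both cases, a second route keeps up the signal and conceals a defect.

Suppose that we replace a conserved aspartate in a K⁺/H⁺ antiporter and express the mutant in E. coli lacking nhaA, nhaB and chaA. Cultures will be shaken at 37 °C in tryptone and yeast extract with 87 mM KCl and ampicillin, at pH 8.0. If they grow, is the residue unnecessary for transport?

Growth, like current or location, does not reveal its source. The counterpart of the extra axons and the anchor is the host's own alkali tolerance, which added potassium supports, probably through its remaining transporters. Even an inactive mutant would grow, so an essential residue could be dismissed. Since that backup has not been firmly identified, withhold the potassium that it needs.

1. Omit KCl. Use 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES–Tris, adding no NaCl, KOH or NaOH.
2. Stay at pH 8.0, since pH 8.5 can stop true positives.
3. Run wild type, empty vector and a Na⁺(Li⁺)-only antiporter alongside the mutant, confirming that all grow at pH 7.0.
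4. Read OD600 at 24 hours, and score the mutant only if wild type grows and both negatives fail.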